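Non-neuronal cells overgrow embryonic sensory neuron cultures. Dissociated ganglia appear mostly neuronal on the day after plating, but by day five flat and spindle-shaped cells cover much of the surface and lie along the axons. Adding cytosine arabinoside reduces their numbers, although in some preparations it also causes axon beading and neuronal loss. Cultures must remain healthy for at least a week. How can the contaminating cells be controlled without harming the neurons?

Replace cytosine arabinoside (AraC) with 5-fluoro-2'-deoxyuridine (FdU) plus uridine, started early in serum-free medium. The flat and spindle-shaped cells are fibroblasts and Schwann cell precursors, which are far easier to stop before they multiply. FdU is generally gentler than AraC, which can kill postmitotic sensory neurons directly.

For rodent cultures, plate on poly-D-lysine and laminin in Neurobasal with B27, glutamine and 50 ng/mL NGF. Add 10 µM each of FdU and uridine within 24 hours of plating, and change half the medium every two or three days. Withdraw the drug after three or four days, and repeat for 48 hours if dividing cells return. Serum drives fibroblast growth, so wash out any used to stop the trypsin.

Reducing the starting load also helps. Trim nerve roots and meninges from the ganglia, and if fibroblasts remain numerous, preplate the suspension on uncoated tissue culture plastic for 30 to 60 minutes in serum-containing medium. Gently collect the unattached neurons, accepting some loss. This removes fibroblasts better than glia.

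On the next preparation, compare no drug with 5, 10 and 20 µM FdU in sister wells, and on day seven count βIII-tubulin-positive neurons against total nuclei. Choose the lowest dose that prevents overgrowth, since a few remaining glia are usually harmless. Beading only in treated wells indicates drug toxicity or loss of glial support, so lower the dose and use fresh NGF. Beading in untreated wells too points to harsh dissociation, sparse plating or evaporation. Plating neurons in a small, dense spot improves survival.

If FdU is insufficient, use a single 24-hour pulse of 0.5 to 1 µM AraC on day one or two and wash it out. When nearly pure neurons are essential, immunopanning is worth the lower yield, and when only the axons must be clean, microfluidic chambers exclude most other cells.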